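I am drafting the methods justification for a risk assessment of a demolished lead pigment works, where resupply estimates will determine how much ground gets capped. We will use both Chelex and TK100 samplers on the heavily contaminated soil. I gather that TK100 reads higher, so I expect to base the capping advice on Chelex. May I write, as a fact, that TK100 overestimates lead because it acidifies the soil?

Base the advice on Chelex, but describe acidification as the likely explanation. You can say plainly that TK100 reads about three to ten times higher in heavily contaminated soil. However, the methods differ in elution and recovery correction, and a method or run offset could produce a threefold gap. Nor is Chelex proven to give the true value.

Here is how to support your wording.

1. Expose both samplers to a stirred, pH-buffered Pb standard, and fix any calibration error before attributing anything to TK100.
2. Hold sieved soil at 100% water holding capacity for 24 hours. Deploy the resins side by side, in triplicate, for another 24 hours, all at 24 °C. Measure pH at every sampler face.
3. Extract Chelex with 10 mL of 1 M HNO3 for 24 hours. Give TK100 10 mL each of 0.01 M HCl (1 hour), 2 M HCl (24 hours) and 6 M HCl (24 hours), and analyse the third extract.
4. Convert eluate concentration ce to mass with m = ce(Vlayer + Veluate)/fe, using the resin layer and eluate volumes. Take recovery fe as 0.95 for Chelex and 0.56 for TK100.
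5. Compute cDGT = mΔg/(DAt) from diffusion layer thickness, diffusion coefficient, window area and time. Divide by soil solution Pb for the resupply ratio, R.

A remaining gap with lower pH at TK100 supports your choice. Without that pH drop the cause stays unresolved, and agreement would permit either resin. Measurement error aside, R above 1 points to mobilization, although smaller values cannot exclude it. TK100 remains the right resin for any Sr or combined Sr and Pb isotope work.

For now, write: "Chelex was selected for Pb resupply because TK100 gives higher readings in heavily contaminated soil, probably through local acidification, although method or run differences may contribute."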